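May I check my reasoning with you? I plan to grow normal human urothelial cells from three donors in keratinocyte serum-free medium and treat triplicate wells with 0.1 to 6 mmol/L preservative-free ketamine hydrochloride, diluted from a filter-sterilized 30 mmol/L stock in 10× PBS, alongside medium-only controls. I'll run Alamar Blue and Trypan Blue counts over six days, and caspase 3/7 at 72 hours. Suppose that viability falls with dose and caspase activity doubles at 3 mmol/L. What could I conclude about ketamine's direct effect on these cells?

Let's start with what a dose-response against medium-only controls relies on. It works for a drug in a concentrated stock, where the vehicle is a tiny, harmless fraction of each well. Our stock is only 30 mmol/L, so reaching 3 mmol/L makes it 10% of the well, and reaching 6 mmol/L makes it 20%. That stock is in 10× PBS, which is roughly 2,900 mOsm/kg, against roughly 300 for medium.

If we mix those, we get roughly 390 mOsm/kg at 1 mmol/L ketamine, 560 at 3 mmol/L and 820 at 6 mmol/L. Only the lowest doses stay near isotonic. We also add about 10 mmol/L phosphate at the 3 mmol/L dose, and all of this rises in step with the drug.

Is that enough to matter? We might hope that urothelium tolerates it, since it faces concentrated urine. But that protection depends largely on a differentiated apical barrier, and cells in low-calcium keratinocyte medium are proliferative and lack it. An abrupt, sustained near-doubling of osmolality can readily arrest growth and trigger apoptosis. It could lower Alamar Blue, reduce viable counts and double caspase activity with no ketamine present, so agreement among our assays and donors would not separate the causes.

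We could therefore conclude only that the ketamine and concentrated PBS mixture harms these cells. Ketamine may well be toxic at millimolar levels, but salt probably contributes substantially at 3 and 6 mmol/L, and this design cannot apportion the damage. We should dissolve the ketamine hydrochloride directly in medium, check pH and osmolality, filter it, and include controls matched for the small remaining osmotic increase. If we also run 10% and 20% 10× PBS alone, we will see what the original vehicle does. Toxicity that persists under near-isotonic conditions would support a direct effect.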